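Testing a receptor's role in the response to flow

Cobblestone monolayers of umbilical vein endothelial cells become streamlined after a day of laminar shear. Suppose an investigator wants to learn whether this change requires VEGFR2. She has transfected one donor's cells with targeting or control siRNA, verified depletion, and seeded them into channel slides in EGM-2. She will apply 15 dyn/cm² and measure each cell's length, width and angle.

The shapes she measures will develop under the joint influence of force and basal medium. VEGFR2 knockdown suppresses alignment and elongation in M199, supplemented or not. In EBM-2 with 2% serum, the natural choice after EGM-2, it suppresses neither, although shear still phosphorylates the receptor.

She should therefore compare both bases at 2% serum, introduced four hours before flow, and test whether the knockdown effect differs between them. Tie-2 knockdown provides a positive control in each. This design also checks the medium effect itself, which has not been widely replicated.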